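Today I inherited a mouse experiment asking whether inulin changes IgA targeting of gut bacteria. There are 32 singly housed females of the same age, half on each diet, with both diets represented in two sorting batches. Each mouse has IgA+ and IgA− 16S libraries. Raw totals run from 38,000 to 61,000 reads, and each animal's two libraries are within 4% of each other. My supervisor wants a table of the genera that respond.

Is rarefying sufficient here? It can fall short when an animal's coated and uncoated fractions start at quite different depths, since that gap may carry through into the IgA Index. I would then need log2(IgA+ reads / IgA− reads) as a covariate. But these pairs agree within 4%, which keeps that quantity within about 0.06 of zero for every mouse. The wider spread in totals is between animals. There is essentially no paired imbalance to adjust for, so the ordinary analysis will do.

I'll rarefy to the smallest library and drop genera absent from at least 75% of samples in either batch. With pos and neg as relative abundances plus a pseudocount, each score is −(log pos − log neg) / (log pos + log neg).

Next comes a PERMANOVA for diet on Euclidean distances, accounting for batch and permuting within it. Age and sex are constant, so the per-genus model is simply index ~ diet + batch. The table will list genera that pass false discovery correction, hold up under bootstrapping, and move the same way in both batches.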